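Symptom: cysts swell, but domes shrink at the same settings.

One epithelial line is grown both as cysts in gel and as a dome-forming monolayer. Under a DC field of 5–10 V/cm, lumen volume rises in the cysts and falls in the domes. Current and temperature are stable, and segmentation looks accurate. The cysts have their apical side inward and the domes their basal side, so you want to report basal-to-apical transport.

**Likely cause:** The monolayer is migrating in the field and probably compromising the dome rims. This can mask inward transport and mimic a polarity effect, however many replicates you collect.

**Remedy:** Immobilize the sheet and confirm that it has stopped at each dome.

1. Titrate LY294002 to near-zero migration on flat monolayers at your working field. Try 25 µM first, as 50 µM can reverse movement. Avoid substituting blebbistatin, which relaxes the wall and exaggerates swelling.
2. Take out silicone stencils, preincubate for one hour and perfuse at the same concentration.
3. Record field and sham cultures with and without inhibitor, including the cells around each dome.
4. Define acceptable local speed from shams before viewing volumes. Apply that limit everywhere, and report failing domes separately.
5. Compare baseline-normalized volumes of passing domes against treated shams.

**Confirmation:** Stalled domes should now inflate like the cysts. If they do not, look for residual motion and leaks before inferring outward flow. Polarity independence remains provisional, since the evidence is narrow and domes differ from cysts in shape.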